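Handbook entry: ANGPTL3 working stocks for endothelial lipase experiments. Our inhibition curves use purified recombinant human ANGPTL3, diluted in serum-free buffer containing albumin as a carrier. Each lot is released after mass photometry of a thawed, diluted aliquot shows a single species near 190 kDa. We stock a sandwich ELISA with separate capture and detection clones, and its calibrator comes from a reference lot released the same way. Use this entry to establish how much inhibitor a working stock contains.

Use the ordinary ELISA. A sandwich against two epitopes overstates inhibitory ANGPTL3 when a sample contains much monomer, as human serum appears to, because it counts monomers along with active trimers. Here, mass photometry shows that both stock and calibrator are the 190 kDa trimer. Total and trimeric concentrations therefore coincide, and an assay using one clone on both sides would add nothing.

1. Thaw one aliquot each of stock and calibrator on ice, and mix gently. Repeated freezing and vigorous shaking can damage the protein.
2. Prepare the calibration series and blanks in the same diluent as the samples, so that buffer composition affects all wells equally.
3. Make at least three dilutions of the stock within the assay's working range. Readings near the plateau give imprecise concentrations.
4. Load duplicate wells, then incubate, wash and develop according to the kit instructions. Keep timing consistent, because uneven development resembles a concentration difference.
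5. Fit a four-parameter logistic curve to the calibrators, since the response is not linear across the whole range. Interpolate the samples and multiply by their dilution factors.
6. Check that the corrected values agree within the assay's usual precision, and average them. Repeat the measurement if they do not, because pipetting error or loss to tube walls may be responsible.
7. Divide ng/mL by 190 to obtain nM trimer. For example, 1,900 ng/mL corresponds to 10 nM. Write "trimer" on the label so that nobody mistakes the figure for the concentration of individual chains.
8. Use this concentration to set up the lipase titration, including wells with carrier buffer alone. These define uninhibited activity and account for any effect of the albumin.
9. Record the lot, date and concentration with the inhibition curve, so that later experiments can be traced to the same material.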